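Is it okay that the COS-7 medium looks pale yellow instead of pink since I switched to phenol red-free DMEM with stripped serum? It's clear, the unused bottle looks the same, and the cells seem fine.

Yes, that's normal. The pink came from phenol red, and without it you see the pale straw color of the serum and vitamins such as riboflavin. With clear medium, a matching unused bottle and healthy cells, you can carry on.

Color will no longer warn you about pH, so change the medium every two to three days and split at about 80 to 90% confluence. COS-7 cells may grow a little more slowly in stripped serum, which is also normal.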